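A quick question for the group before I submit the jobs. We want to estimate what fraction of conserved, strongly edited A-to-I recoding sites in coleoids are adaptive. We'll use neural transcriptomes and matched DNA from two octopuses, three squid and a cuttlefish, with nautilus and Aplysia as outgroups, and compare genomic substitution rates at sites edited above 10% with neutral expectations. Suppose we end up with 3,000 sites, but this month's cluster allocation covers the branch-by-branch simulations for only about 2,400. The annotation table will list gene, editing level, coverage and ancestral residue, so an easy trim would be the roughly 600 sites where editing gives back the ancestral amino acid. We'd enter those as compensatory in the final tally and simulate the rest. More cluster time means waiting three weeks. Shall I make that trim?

The trim is tempting because restoring an ancestral residue has a ready explanation: a G-to-A mutation was tolerated because editing repaired the transcript. I could worry about ancestral reconstruction with such distant outgroups, but that affects the analysis whichever sites I drop. Genomic variants masquerading as editing are handled by the matched DNA, and 2,400 sites should be ample for an overall fraction.

What troubles me is entering 600 sites as compensatory without testing them. Restoration describes a site's history, while the substitution analysis asks how selection treats it. If editing merely patches a harmful A, a mutation back to genomic G should be neutral or favoured, especially as editing just above 10% repairs few transcripts. If having both protein forms is useful, the editable A should be retained and changes to G suppressed. Both cases have the same entry in the annotation table. Only their rates against the neutral expectation separate them, and that is the comparison I would be discarding.

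Those sites may well be mostly compensatory, but the tally would look equally tidy if they were not. They are a fifth of the total, so the assumption could lower the estimate by anything from zero to 20 percentage points, and the remaining sites could not tell me how much.

Do I need to wait three weeks, then? Estimating a fraction does not require every site. Treating sites as separate calls, randomly sampling 2,400 of 3,000 adds at most about one percentage point of uncertainty at 95% confidence relative to running them all. It also keeps about 480 restorative sites, whose pooled rate I can compare with the rest.

I am confident that is the better use of the allocation. I would skip the proposed trim and submit now with a random 80% of each class, about 480 restorative and 1,920 other sites, estimating the adaptive fraction in each and combining them in their original proportions.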